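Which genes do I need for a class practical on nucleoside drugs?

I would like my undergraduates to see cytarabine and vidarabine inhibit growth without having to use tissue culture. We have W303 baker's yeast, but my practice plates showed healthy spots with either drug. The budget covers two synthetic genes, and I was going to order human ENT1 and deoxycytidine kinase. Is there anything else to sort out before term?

Change the order to human adenosine kinase (ADK) and deoxycytidine kinase (DCK). Yeast tolerates these drugs mainly because it barely performs their first phosphorylation. It can import enough by itself on defined medium without thiamine, adenine, uracil and leucine. ENT1 would therefore use half your budget on something dispensable, while vidarabine, a relatively poor DCK substrate, might remain weakly activated. How much weaker your design would be is unknown.

Integrate TEF1-driven ADK and ADH1-driven DCK together at LEU2, fix any ade2 or ura3 defect, and pour that dropout medium. Don't substitute YPD, where uptake cannot be assumed.

Before term, try each drug at about 10–20 μM on the engineered parent, an engineered Pol δ proofreading mutant and yeast without the construct. Watch threefold dilution spots for five days, and adjust the dose until only the mutant struggles. Confirm similar levels of both kinases by western blot, and include gemcitabine, which should affect both engineered strains alike. Buy ENT1 only if well-expressed kinases still give a faint response.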